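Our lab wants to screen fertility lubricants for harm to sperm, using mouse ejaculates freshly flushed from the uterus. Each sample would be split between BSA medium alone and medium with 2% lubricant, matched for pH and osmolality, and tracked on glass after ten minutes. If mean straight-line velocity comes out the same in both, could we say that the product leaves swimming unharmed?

Best answer: That inference assumes that your control cells are travelling freely. If most are moored, the baseline is already low, and an additive that loosens them can offset its own damage. A lubricant that halved swimming speed but doubled the free fraction would look harmless. I don't know whether yours affects adhesion, but your design couldn't tell.

Your controls will indeed be largely tethered. Albumin suffices for epididymal mouse sperm, whereas some 75% of fresh ejaculated ones stick to glass by the head, probably after alteration by gland secretions. Give both slide and coverslip a thin, dried coat of 0.5–1% agarose, and test it against uncoated glass using a fresh ejaculate without lubricant. Begin screening once attachment is about 10% or less with tails fully active. Then compare velocities from unattached tracks, and report attachment in both arms.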